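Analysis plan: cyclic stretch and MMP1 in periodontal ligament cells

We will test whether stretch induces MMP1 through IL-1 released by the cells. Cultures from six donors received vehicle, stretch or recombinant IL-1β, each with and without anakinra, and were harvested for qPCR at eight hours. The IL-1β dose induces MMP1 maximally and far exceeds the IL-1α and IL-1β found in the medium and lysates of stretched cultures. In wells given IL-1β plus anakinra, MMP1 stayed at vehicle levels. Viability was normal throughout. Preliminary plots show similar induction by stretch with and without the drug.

An unchanged response under an antagonist can mislead when blockade was checked on a different transcript, because the gene of interest may need so little ligand that leftover signaling keeps it fully induced. Here the check was made on MMP1 itself. Anakinra held it at baseline against a maximal challenge that covers plausible endogenous exposure. The dose is therefore adequate, and we will make the standard comparison without further titration.

1. We will confirm that the reference genes are stable across treatments, average the technical replicates, and calculate ΔCt as the MMP1 Ct minus the mean reference Ct.

2. For each donor, we will calculate log2 induction as the ΔCt of unstretched cells minus the ΔCt of stretched cells. This will be done separately with and without anakinra, so that each condition has its own baseline.

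3. We will subtract induction without anakinra from induction with anakinra. The primary result will be the mean of these six differences, with its 95% confidence interval and a paired t test. The donor is the unit of replication.

4. We will raise 2 to the power of the mean and of each confidence limit to obtain a ratio of fold inductions. A ratio of 1 indicates no effect of the drug.

5. We will plot all six conditions for every donor, so that readers can see the IL-1β control beside the stretch result.

If the ratio is near 1 and its interval excludes a biologically meaningful reduction, we will report that the data support induction of MMP1 independently of the IL-1 receptor, in these cells at eight hours. A ratio clearly below 1 will indicate a contribution from that receptor. A wide interval will be reported as inconclusive because of limited precision.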